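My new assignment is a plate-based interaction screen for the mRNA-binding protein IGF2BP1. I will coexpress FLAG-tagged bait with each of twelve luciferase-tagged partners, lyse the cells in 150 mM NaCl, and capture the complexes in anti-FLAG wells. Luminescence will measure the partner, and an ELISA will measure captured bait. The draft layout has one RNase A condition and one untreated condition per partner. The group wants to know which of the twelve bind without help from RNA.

What would an unchanged signal tell me? This is still an immunoprecipitation from lysate, even with a luminometer at the end. PABP, HSP70 and RPS3 stay on overexpressed CERKL through an ordinary digest, and through high salt alone, but their binding falls when the digest is done in high salt. If any of my twelve act that way, the draft layout would put them on the wrong list. Perhaps salt opens a particle that hides the RNA, or perhaps it breaks contacts that hold the proteins after the RNA is cut. I need the same wells in either case.

For each partner, I'll divide a single lysate into six portions and set two each to 150, 450 and 600 mM NaCl. The salt goes in first, so that digestion takes place at that concentration. One portion of each pair gets RNase A to 100 µg/mL and the other gets the same volume of buffer. All six incubate for the same time at the same temperature before capture. I'll wash each pair identically and read every well in the same assay buffer.

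Next I'll subtract background and divide luminescence by the bait ELISA signal, so that poor capture doesn't look like release. Then I'll compare digested with undigested at each concentration.

Anything RNase releases at 150 mM is RNA-dependent and needs no more work. Anything that falls only with enzyme and high salt together goes down as RNA-dependent at high salt. If the undigested well also loses its partner, that pair can't answer the question, and I'll repeat it at an intermediate concentration. IGF2BP1 could well need a different range from CERKL. Partners that hold through every digest can be listed as RNA-independent over the range tested.

I'm redrawing the plate with six conditions per partner, which makes 72 sample wells per replicate.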